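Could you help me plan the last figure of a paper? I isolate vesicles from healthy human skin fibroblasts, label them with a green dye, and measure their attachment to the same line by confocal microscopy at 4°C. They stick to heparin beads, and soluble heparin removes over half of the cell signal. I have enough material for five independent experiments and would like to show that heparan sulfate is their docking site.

Plan for the possibility that removing heparan sulfate (HS) will raise binding. With fibroblasts, stripping it from either cells or vesicles can increase attachment about 2- to 2.5-fold, even though heparin blocks it. Heparin is more sulfated and binds more partners than HS, so your results cannot establish what native HS does.

1. Set the confocal gain on a digested pilot sample, aiming for linear detection from 0.1 to 5 times control. This matters most, because settings that suit untreated cells may clip an increase.
2. Treat cells with heparinases I and III, starting at 1.2 and 0.6 milliunits/mL, for one hour at 37°C. Include mock and chondroitinase ABC treatments. Adjust doses until immunostaining confirms removal.
3. Separately, digest labeled vesicles overnight at room temperature with half those concentrations. Repurify digested and mock vesicles by size exclusion, confirm HS loss by ELISA, check that size and brightness are unchanged, and match particle counts.
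4. Add about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C, then wash, fix, and image.
5. Run a known HS-dependent ligand alongside. It should lose most of its binding to digested cells.
6. Use one threshold per experiment and divide integrated fluorescence by nucleus count. Calculate exp(mean(ln(treated/mock))) across your five paired experiments, and t-test the log ratios against zero.

A decrease supports your docking model, while an increase supports a barrier. If binding rises, screen immobilized matrix proteins such as collagen I and fibronectin, then remove candidates from the cells. Collagenase plus dispase can implicate the matrix but cannot single out one partner.

The barrier evidence comes from one fibroblast line, and other labs' findings are mixed, so let your own digestions decide the figure's title. Keep the claim to attachment, since cold binding does not measure uptake.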